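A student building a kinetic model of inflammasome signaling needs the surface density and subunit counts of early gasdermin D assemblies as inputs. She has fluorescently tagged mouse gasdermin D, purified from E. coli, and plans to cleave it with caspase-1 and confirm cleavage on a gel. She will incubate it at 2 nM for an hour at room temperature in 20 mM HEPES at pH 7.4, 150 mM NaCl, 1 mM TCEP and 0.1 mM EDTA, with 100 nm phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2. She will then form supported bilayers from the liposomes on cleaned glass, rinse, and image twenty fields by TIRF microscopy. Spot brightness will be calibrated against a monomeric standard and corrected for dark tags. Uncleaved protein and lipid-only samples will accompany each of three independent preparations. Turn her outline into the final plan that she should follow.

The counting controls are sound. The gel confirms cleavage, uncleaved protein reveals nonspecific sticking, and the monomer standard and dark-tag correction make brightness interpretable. What could lower the density in all three preparations while leaving those controls looking normal? Anything in the shared buffer that weakens membrane binding could, because unbound protein disappears in the rinse. TCEP is one ingredient to consider, since it is chemically reactive and is no longer needed for caspase-1 after cleavage.

Its actual effect cannot be worked out from the outline. A small amount of experimental data on mouse gasdermin D indicates that 1 mM reductant can sharply reduce membrane association at 2 nM protein. Swapping in DTT or 2-mercaptoethanol does not help, and a smaller dose cannot be assumed harmless. The cause is uncertain and the effect varies among laboratories, so she should measure it herself.

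The final plan is to cleave, check the gel, remove carried-over reductant by buffer exchange, and follow the outline with TCEP omitted. One extra aliquot per preparation should be incubated with 1 mM TCEP. She should compare spot densities before interpreting brightness, then use the reductant-free values as inputs, noting any sensitivity to TCEP.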